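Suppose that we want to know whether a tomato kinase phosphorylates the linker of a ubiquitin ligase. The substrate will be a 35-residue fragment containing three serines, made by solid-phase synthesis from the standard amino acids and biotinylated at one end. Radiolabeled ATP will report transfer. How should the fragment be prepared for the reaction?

Any assay of addition will read low if the material has already received what is being added. Ligases expressed in E. coli raise this concern: they can carry enough Ser/Thr phosphate to be active, probably from host kinases, and so need comparing as purified, dephosphorylated and rephosphorylated.

That problem depends on an earlier encounter with a kinase. This fragment is assembled chemically from unphosphorylated residues and never enters a cell, so all three serines start vacant.

Simply dissolve it in kinase buffer. Incubate with kinase and 0.2 mM ATP containing the tracer for an hour at 30°C, alongside a kinase-dead reaction. Capture the fragment on streptavidin, wash, and count the label.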